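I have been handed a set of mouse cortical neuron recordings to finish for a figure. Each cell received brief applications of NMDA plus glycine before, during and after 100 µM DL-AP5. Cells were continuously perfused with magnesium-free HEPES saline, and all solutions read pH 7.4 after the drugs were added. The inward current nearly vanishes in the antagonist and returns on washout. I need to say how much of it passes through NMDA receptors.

A hasty verdict would reject these recordings because the antagonist was racemic, and that would waste good data. The concern is that L-AP5, like NMDA and glutamate, makes the acid-sensing channel ASIC1a respond more strongly to protons. That matters at roughly pH 6.6 to 7.2, where the channel is partly activated. For recordings in that range, I would want pure D-AP5 and a control with ASIC1a blocked.

These cells stayed at pH 7.4, though, in flowing buffer that was checked with the drugs already dissolved. There is no acid stimulus to amplify, so the direct effect on ASIC1a is negligible. I can treat 100 µM racemate as about 50 µM of the active D-isomer.

I will do the ordinary analysis. For each cell, I will subtract the holding current, measure the response in the same time window for each application, and calculate the blocked fraction as 1 − I(AP5)/I(control). Recovery on washout guards against mistaking rundown for block. I will report the reversibly blocked component as NMDA receptor current.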